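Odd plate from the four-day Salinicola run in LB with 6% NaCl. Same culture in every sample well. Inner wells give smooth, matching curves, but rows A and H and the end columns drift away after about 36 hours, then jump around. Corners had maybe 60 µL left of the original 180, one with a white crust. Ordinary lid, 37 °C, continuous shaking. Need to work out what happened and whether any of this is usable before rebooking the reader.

That's evaporation. The corners lost two thirds of their volume, taking 6% NaCl to about 18%, and the crust is almost certainly salt where medium dried. Rising salinity and a changing meniscus explain the drift, and crystals or poorly covered well bottoms explain the jumps.

Drop the outer wells. The inner 60 are probably usable for lag and growth rate if exponential growth finished within roughly 36 hours. Check by overlaying rows B and G and columns 2 and 11 on the centre wells, and cut the data where they separate. Matching wells can still have dried together, so measure their volumes if the plate is still around. With more than about 10% loss, treat late readings and final yield as approximate.

For a rerun, use only the inner wells at 200 µL, including medium blanks, and fill the perimeter with 250 µL of sterile water. Tape the lid edges, leaving small gaps for air, and stop at 48 hours if the curves have plateaued by then. If drying persists, try an optically clear, gas-permeable seal under the lid, or 30 °C if the experiment allows, though rates will change.

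Before rebooking, shake a dummy plate at 37 °C for four days and check the inner volumes. If only the early growth rate matters, a rerun may be unnecessary.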